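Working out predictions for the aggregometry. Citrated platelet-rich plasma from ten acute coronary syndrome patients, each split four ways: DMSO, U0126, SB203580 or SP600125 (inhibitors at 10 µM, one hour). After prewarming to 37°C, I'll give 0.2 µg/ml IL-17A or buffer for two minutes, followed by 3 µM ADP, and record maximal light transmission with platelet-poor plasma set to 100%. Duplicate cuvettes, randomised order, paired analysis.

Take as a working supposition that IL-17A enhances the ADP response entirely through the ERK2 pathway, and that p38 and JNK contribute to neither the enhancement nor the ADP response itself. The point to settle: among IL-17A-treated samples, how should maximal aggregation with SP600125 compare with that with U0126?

I start with what each inhibitor leaves working. U0126 blocks MEK1/2 and hence ERK2 activation, so it should remove the IL-17A enhancement. SP600125 targets JNK, which by supposition contributes nothing, so the enhancement should survive.

Could the inhibitors aggregate resting platelets during the hour? That would matter, because clumping before the baseline is set would shrink the subsequent response, and a drug-specific effect would not cancel against DMSO. But reversing the comparison would require substantial activation by SP600125. These compounds are not platelet agonists at 10 µM, and unstirred plasma gives little opportunity for aggregation. I would dismiss this, with a flat stirred trace before ADP as sufficient reassurance.

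What else differs between the cuvettes? Donor, medication, platelet count and, with matched solvent and timing, DMSO and ageing are shared. SP600125 is yellow, which a drug-free plasma blank would not match, but it absorbs negligibly at the red or near-infrared wavelengths usually used. It is also imperfectly selective, although plasma binding lowers its free concentration, making off-target inhibition large enough to match U0126 unlikely.

The effect that may not cancel is ERK2's contribution to the ADP response itself. In citrated plasma, ERK2 can support thromboxane production and secondary aggregation, so U0126 could lower the response even without IL-17A. That would widen the expected gap, and it should be small in patients taking aspirin. The buffer cuvettes let me separate it by calculating the IL-17A increment within each inhibitor.

I expect maximal aggregation among IL-17A-treated samples to be higher with SP600125 than with U0126. SP600125 should sit close to the IL-17A-treated DMSO and SB203580 samples, while U0126 should fall to about the ADP-only level or somewhat below it. P2Y12 inhibitor treatment could shrink the gap in individual patients, but should not reverse it.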